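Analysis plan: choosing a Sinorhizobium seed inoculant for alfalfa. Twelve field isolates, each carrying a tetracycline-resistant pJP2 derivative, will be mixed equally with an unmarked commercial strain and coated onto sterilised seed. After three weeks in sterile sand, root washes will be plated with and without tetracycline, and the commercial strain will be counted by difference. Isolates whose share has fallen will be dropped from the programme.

No isolate will be dropped until its plasmid retention is known, because some wild rhizobia shed even par-stabilised vectors, and those cells would count as the competitor. Each isolate will be grown alone without antibiotic, both for 20 generations in broth and on plants until harvest. We will plate nonselectively and patch at least 100 colonies onto tetracycline to obtain the retained fraction, r. Where loss occurs, sensitive colonies from mixtures will be identified by strain-specific PCR. Failing that, resistant counts will be divided by the plant value of r before subtraction.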